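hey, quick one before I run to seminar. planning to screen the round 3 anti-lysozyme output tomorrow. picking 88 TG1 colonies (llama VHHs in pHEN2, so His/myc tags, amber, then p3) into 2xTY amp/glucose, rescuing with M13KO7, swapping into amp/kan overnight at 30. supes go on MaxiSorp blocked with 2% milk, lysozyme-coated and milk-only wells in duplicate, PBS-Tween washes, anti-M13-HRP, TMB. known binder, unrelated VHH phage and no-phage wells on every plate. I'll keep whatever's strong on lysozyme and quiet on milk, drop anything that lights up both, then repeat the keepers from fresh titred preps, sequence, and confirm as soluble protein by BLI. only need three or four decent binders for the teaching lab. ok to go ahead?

Running through the display side first, I see that the host and vector fit together. TG1 suppresses the amber codon often enough to make VHH–p3 fusions, and M13KO7 supplies the remaining phage proteins and kanamycin resistance. Glucose keeps the lac promoter quiet during initial growth, and your swap into amp/kan removes that repression. Leaky expression overnight at 30 °C is normally sufficient for display, so I see no need for IPTG.

Next I wonder whether the milk wells could make you discard real binders. That would happen if the blocker contained appreciable antigen, but cow's milk has very little lysozyme, and it differs substantially from the hen protein I assume you are using. Specific clones should therefore stay quiet on milk, while those lighting up both wells are probably sticky or recognise the blocker.

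Lysozyme is also strongly positively charged, so it could attract phage nonspecifically in a way that milk-only wells would miss. Your unrelated VHH phage tests for that general stickiness, and soluble-protein BLI will check that binding survives without the particle. Casein might mask some of the coated lysozyme, but the known binder will show whether the coating remains usable. Clones that recognise only plastic-distorted antigen should likewise drop out at BLI.

Unnormalised supernatants mix affinity with phage yield and display level, so the brightest wells may not hold the tightest binders. That matters little when you only need a few decent ones and are repeating from titred preps. Round three could be dominated by siblings, but sequencing will reveal that, and 88 colonies is a reasonable first look. The amber codon does not obstruct soluble expression either, because termination there releases VHH with both tags attached.

Yes, I would go ahead tomorrow as planned. I am confident that the risk of ending up with false binders is low with these controls and follow-up steps, and reasonably hopeful that you will get three or four distinct ones for the teaching lab.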